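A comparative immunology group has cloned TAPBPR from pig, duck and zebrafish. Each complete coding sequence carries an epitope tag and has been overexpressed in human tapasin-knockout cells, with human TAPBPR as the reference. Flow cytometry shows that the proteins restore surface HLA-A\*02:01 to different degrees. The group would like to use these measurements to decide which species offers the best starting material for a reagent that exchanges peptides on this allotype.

Compare the orthologs as luminal domains fused to the HLA-G transmembrane domain, and validate that format before ranking them. This anchor allows TAPBPR to travel to the plasma membrane and makes rescue a useful indicator of contact with folded MHC-I, the substrate an exchange reagent must act on.

Complete coding sequences answer a different question. Native human TAPBPR resides largely in the ER and Golgi, where it appears to assist immature MHC-I with looser recognition requirements. Even its TN6 mutant, which is defective in binding the folded molecule, restores surface HLA-A\*02:01. Strong rescue by a full-length ortholog is therefore weak evidence of editing.

Begin with human wild type and TN6, each with both anchors, plus an empty vector. Express each fluorescence value as (test − vector)/(wild type − vector), taking human wild type with the same anchor as the reference. TN6 should remain high in native form and fall to about zero in the fusion. If the TN6 fusion rescues, the assay cannot stand in for editing. Evidence for this pattern is limited to overexpression in one line with HLA-A\*02:01, so repeat the check for any new host or allotype. HLA-A\*01:01 is not rescued even by the wild-type fusion.

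Next, score the animal fusions, measuring both total and surface TAPBPR. Treat negative results as unresolved. Chicken TAPBPR, for example, can catalyze exchange as a purified ectodomain without rescuing as a fusion, possibly because abundant intracellular protein traps MHC-I.

Finally, purify the ectodomains, including those of unresolved candidates. Load HLA-A\*02:01 with a moderately stable placeholder that exchanges little unaided, add fluorescent peptide, and record polarization at several TAPBPR concentrations. Fit each trace to one exponential and plot apparent rate against concentration. The steepest slope identifies the most efficient starting enzyme.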